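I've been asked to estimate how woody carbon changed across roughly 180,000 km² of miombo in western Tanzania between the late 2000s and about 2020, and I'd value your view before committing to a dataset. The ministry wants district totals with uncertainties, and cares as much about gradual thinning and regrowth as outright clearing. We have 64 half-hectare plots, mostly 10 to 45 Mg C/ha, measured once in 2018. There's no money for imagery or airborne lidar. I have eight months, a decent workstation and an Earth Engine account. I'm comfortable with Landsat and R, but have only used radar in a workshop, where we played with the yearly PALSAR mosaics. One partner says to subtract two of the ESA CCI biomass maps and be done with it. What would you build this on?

I'd build it on L-band radar calibrated to your plots, using multiple PALSAR and PALSAR-2 scenes per period. L-band is sensitive across your biomass range, but the yearly mosaics usually hold one date per pixel, so differences between strips can pass for thinning or regrowth.

- Get free 2007 to 2010 dual-polarisation scenes from the Alaska Satellite Facility, and PALSAR-2 ScanSAR Level 2.2 from Earth Engine. Check coverage first, then pilot one district.
- Average terrain-corrected HV in linear power at 100 m, using roughly July to October in 2007 to 2010 and 2018 to 2021. Drop wet dates using ERA5-Land soil moisture.
- Harmonise sensors, modes and incidence angles over stable sites spanning low to high biomass, checking on separate ones.
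- Regress plot carbon on 2018 HV, cross-validating by plot cluster.
- Bootstrap plots, dates and the sensor correction together for district intervals, since shared errors don't average away.

If scene coverage is poor or processing too slow, use the mosaics for those years. Their stripes can survive a soil moisture correction, probably partly because the provider has already adjusted the strips. Instead, compute change for all 16 early and late year pairs, flag strip combinations that are local outliers, and downweight those years there when averaging each period. Check that seams fade and known clearings remain.

Subtracting CCI maps is only a cross-check, because their inputs change between epochs and errors can exceed gradual change. Use Landsat to verify clearing.

Warn the ministry that some districts will show no detectable change, and remeasure 20 plots if you can, since one census cannot validate growth.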